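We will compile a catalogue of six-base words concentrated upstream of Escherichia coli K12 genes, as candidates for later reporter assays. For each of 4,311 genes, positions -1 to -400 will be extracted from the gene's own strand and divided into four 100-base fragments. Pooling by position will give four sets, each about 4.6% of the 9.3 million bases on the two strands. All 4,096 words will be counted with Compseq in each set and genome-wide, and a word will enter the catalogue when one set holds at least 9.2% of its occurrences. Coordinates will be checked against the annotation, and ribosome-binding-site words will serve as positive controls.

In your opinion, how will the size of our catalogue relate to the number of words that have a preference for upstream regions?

The entry rule is a fixed two-fold enrichment, applied to 4,096 words in four sets without a significance test. With about 16,000 comparisons, it is natural to ask whether chance alone could fill the catalogue.

The counts are too large for that. An average word occurs about 2,270 times across both strands, so roughly 105 occurrences are expected in each set, with a standard deviation near 10. Entry requires about 209, some ten standard deviations above expectation. Even a word with only 500 occurrences must rise from 23 to 46, nearly five standard deviations. Self-overlapping words and shared upstream regions widen the scatter somewhat, but chance is a realistic route only for the rarest words, such as those containing CTAG. These might contribute a handful of entries, easily recognised from their raw counts.

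The same arithmetic shows how demanding the threshold is. A typical word enriched 1.5-fold would lie about five standard deviations above expectation, a clear preference, and would still be excluded. Modest preferences should be much more common than two-fold ones, particularly because intergenic DNA is richer in A and T than the coding sequence that makes up most of the genome. The more distant fragments, and those of genes inside operons, also often fall within neighbouring coding sequence, which dilutes their enrichment.

I therefore expect the catalogue to be considerably smaller than the number of words with an upstream preference, while nearly all of its entries will be truly enriched. Most should come from the -1 to -100 set, including ribosome-binding-site words such as AAGGAG and many AT-rich words. Its size is best reported as a conservative count of strongly concentrated words, which makes it a suitable shortlist for the reporter assays.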